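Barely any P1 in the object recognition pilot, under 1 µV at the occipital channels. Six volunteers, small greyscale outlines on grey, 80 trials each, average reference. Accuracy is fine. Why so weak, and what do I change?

Your stimuli are the likeliest reason. P1 depends strongly on contrast and stimulated area, so small, thin outlines on grey can be easy to recognise yet barely drive it. Eighty trials should be enough to see one.

The quickest test is to run one or two volunteers with 100 onsets of a large, high-contrast checkerboard mixed in with your outlines. A clear checkerboard response of several microvolts points to the stimuli, while a weak response to both points to timing or processing.

1. If it is the stimuli, enlarge them to about 6 to 8 degrees, thicken the lines and raise the contrast, or use filled shapes or photographs.
2. You may be measuring in the wrong place. P1 is often largest at PO7 and PO8, so inspect individual waveforms and scalp maps from 80 to 150 ms. Fine detail can also evoke an early negativity that masks P1 at O1, Oz and O2. This varies between setups and may not apply to outlines, so check each channel's polarity before pooling. Differing latencies can also flatten a six-person average.
3. An average reference can shrink P1 if your electrodes are few or mostly posterior. Re-reference to Fz and compare.
4. Trigger jitter may be smearing it, especially if N1 is also broad and small. Check with a photodiode, and keep your low-pass filter at 30 Hz or above.

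If the outlines must stay and the checkerboard looks fine, double the trials for a steadier estimate, or make N1 your main measure if it suits your question.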